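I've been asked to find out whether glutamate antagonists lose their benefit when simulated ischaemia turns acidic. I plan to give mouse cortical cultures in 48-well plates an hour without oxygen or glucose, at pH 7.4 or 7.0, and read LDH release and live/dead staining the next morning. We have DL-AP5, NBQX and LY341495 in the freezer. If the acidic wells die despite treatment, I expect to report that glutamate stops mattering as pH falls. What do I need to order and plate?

Most people would thaw those three drugs and compare them with vehicle. That won't support my conclusion. At pH 7.0, glutamate and the L-isomer in DL-AP5 directly enlarge currents through the proton-gated channel ASIC1a in transfected cells, and glutamate enlarges acid-evoked currents in cortical neurons too.

Buying pure D-AP5 fixes only the drug's contribution. In deprived mouse cortical cultures, even D-AP5 with NBQX and LY341495 raises extracellular glutamate severalfold and, at pH 7.0, worsens ASIC1a-dependent death. I'll measure medium glutamate, but it can't tell me why, since the excess could either drive the channel or leak from dying cells.

So the wells I most need are those with ASIC1a inhibited. I expect PcTX-1 to suppress the injury, which I would report as ASIC1a-dependent death with glutamate's role still open.

I'll order D-AP5 and PcTX-1. At each pH I'll compare vehicle with 50 µM D-AP5 plus 10 µM each of NBQX and LY341495, both with and without 100 ng/ml PcTX-1, matching pH within 0.02 units after all additions.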